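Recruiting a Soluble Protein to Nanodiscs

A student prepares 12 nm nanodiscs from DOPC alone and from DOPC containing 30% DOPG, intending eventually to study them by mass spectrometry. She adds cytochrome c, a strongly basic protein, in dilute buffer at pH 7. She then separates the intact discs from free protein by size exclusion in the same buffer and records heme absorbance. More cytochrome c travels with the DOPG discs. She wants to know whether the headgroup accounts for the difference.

The ordinary electrostatic reading is correct. Positively charged cytochrome c binds to the negatively charged surface that PG provides.

Reasoning from headgroup charge does fail for a neighboring question, namely how many lipids remain on the scaffold after discs are disrupted in LILBID mass spectrometry. There, dioleoyl PC, PG and PS are retained about equally, possibly because the scaffold mainly contacts their tails. This student's discs, however, are intact and in water, and the protein being measured approaches their faces, where headgroups are exposed. Retention on a released scaffold plays no part in her signal.

She should therefore quantify binding as usual. She integrates the absorbance near 410 nm across the disc peak, subtracts a disc-only blank, and converts the result to moles with cytochrome c standards. Dividing by the moles of discs, taken as half the moles of scaffold, gives the protein carried per disc. This is a lower bound because some protein dissociates on the column. Repeating the run with added salt should weaken binding and confirm its electrostatic origin.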